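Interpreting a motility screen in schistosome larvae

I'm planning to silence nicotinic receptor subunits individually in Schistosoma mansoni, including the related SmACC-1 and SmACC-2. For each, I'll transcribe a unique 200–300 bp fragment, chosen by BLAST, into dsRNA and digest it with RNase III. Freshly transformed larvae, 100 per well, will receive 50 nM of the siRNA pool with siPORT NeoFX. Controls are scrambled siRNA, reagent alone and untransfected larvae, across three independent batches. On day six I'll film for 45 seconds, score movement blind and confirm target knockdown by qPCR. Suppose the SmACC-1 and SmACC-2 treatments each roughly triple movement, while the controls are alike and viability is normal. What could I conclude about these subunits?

Let's walk through what touches these larvae. Transformation, culture and transfer to the microscope can all alter movement, but every group shares them. The lipid reagent could disturb the tegument, yet reagent alone and scrambled siRNA both match untreated larvae, so neither plausibly explains a tripling.

Next we have the RNase III digest, which may bring enzyme, salts or long dsRNA that a synthetic scrambled control lacks. After cleanup and dilution, these are unlikely to cause strong hyperactivity on day six with normal viability. The other subunit pools give us a built-in comparison, because a preparation effect should appear in those too.

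The siRNAs themselves could also silence a relative. If one pool suppressed both SmACC transcripts, we might credit two genes with one gene's phenotype. That would generally require shared stretches of about 20 nearly identical bases, which choosing unique fragments makes unlikely. Pooling also dilutes any single siRNA's seed effects. We can cheaply check by measuring both transcripts in both treatments.

With knockdown confirmed, we can conclude that SmACC-1 and SmACC-2 each normally help restrain larval movement under these conditions. That fits acetylcholine's inhibitory action on schistosome motility and a role in inhibitory receptors, such as acetylcholine-gated chloride channels. The screen alone does not establish ion selectivity, whether they act in neurons or muscle, or whether they form one receptor together. A second, non-overlapping fragment would strengthen each assignment, while localisation and functional expression would address the mechanism.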